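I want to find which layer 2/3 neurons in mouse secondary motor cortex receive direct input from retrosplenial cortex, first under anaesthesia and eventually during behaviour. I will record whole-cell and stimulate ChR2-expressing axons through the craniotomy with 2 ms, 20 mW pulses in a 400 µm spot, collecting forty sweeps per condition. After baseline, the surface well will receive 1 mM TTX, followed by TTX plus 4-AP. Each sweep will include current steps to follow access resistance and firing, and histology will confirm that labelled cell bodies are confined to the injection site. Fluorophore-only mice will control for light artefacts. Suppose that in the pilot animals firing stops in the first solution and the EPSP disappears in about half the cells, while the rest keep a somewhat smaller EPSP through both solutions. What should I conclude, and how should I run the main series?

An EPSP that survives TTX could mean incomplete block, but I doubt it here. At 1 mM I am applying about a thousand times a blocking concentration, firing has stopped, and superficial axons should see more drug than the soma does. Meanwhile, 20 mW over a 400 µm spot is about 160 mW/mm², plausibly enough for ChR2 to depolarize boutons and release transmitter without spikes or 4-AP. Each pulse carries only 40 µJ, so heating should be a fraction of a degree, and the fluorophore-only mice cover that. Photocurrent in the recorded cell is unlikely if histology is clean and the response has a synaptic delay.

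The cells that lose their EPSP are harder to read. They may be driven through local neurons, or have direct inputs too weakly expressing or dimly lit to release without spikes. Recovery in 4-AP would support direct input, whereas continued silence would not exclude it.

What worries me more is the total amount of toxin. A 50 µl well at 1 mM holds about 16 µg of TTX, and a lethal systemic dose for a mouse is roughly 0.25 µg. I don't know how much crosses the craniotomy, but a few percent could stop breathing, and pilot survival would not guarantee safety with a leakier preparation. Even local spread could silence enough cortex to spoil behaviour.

Which animals need drugs at all, and which drugs actually decide the answer? Adding 4-AP changed no cell's classification, so I can omit that convulsant. Diluting the TTX would ease the toxicity, but might leave deeper neurons firing and make indirect inputs look direct. It is better to keep 1 mM and confine it to terminal anaesthetized recordings, with breathing monitored throughout.

I will read EPSPs that persist in TTX alone as very probably monosynaptic, and those that vanish as no detectable direct input. Each of these cells also gives me a drug-free onset latency. An extra synapse adds delay, so the persistent group should have responded earlier at baseline, and I will choose the cutoff that best separates the groups. During behaviour I will use that cutoff with identical illumination and no toxin. If the latencies overlap substantially, timing cannot stand in for the drug, and classification will still need TTX under anaesthesia.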